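Read hastily, yeast run-on arrays overstate how actively short genes are transcribed. Signal from labelled growing RNA falls with gene length faster than polymerase occupancy does, possibly because polymerases move during labelling.

Likewise, low spinal fluid protein can seem tied to white matter damage on MRI. Enlarged brain ventricles may inflate that link by diluting proteins and adding fluid to voxels. Both readings respond to an unwanted second quantity.

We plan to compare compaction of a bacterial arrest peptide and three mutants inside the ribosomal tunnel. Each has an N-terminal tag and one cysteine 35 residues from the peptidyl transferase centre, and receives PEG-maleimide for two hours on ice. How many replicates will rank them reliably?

Each construct gets one score with two inputs. Whenever the unwanted input varies between groups, replication only sharpens a biased comparison.

| Score | Intended property | Other input |
|---|---|---|
| Run-on signal | Transcription | Gene length |
| MRI diffusivity | Damage | Possibly ventricle size |
| Labelling | Burial | Labelling level when exposed |

Position 35 is already exposed in this peptide, and extended chains can plateau near 25%, against 40–50% for compact wild type. Reading less labelling as more compaction could reverse your ranking.

Before adding replicates, place single cysteines every five residues from 45 inward to 20. Divide each labelled fraction by that construct's outer plateau, and find where the ratio crosses one half. Replicate these scans, and rank the chain with the most protected residues as most compact.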